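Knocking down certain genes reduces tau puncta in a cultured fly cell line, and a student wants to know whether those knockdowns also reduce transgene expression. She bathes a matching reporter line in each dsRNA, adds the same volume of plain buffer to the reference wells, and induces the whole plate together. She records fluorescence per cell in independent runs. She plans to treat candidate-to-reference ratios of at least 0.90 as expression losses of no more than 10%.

Use the ratios as planned. Let U be normal fluorescence, h the fraction remaining with a candidate, and c the fraction remaining in reference wells. The measured ratio is R = hU/(cU) = h/c.

When the reference contains a control dsRNA, accidental silencing of a host gene can push c below 1, so that R understates the loss. Her reference wells contain only buffer, so they have no sequence that could silence anything. Hence c = 1 and R = h. A ratio of 0.90 represents a 10% loss, and no correction is required.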